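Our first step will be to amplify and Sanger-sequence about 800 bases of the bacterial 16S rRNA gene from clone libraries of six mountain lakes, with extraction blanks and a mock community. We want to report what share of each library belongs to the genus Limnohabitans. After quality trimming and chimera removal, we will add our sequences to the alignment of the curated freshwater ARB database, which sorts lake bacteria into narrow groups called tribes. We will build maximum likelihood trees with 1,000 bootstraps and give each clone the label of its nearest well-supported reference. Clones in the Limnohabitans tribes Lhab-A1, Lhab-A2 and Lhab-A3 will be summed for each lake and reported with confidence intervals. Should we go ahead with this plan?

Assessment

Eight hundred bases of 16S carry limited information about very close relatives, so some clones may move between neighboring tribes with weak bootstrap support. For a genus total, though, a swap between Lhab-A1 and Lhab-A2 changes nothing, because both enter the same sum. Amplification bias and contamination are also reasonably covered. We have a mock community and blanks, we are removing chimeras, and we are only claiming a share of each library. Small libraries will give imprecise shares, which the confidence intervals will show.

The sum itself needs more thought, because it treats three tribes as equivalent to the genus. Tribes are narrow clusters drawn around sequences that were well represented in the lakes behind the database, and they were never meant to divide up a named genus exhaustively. We could therefore miss some members, but we should also ask whether everything inside those tribes belongs to the genus. Our labels all come from one inherited alignment. Where genera differ by few bases, small alignment errors can move references, and bootstraps merely resample the same columns.

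The plan itself cannot tell us whether any label is wrong. On the limited experimental evidence available, Lhab-A2 appears to combine true Limnohabitans with relatives of Polaromonas. Both can live in mountain lakes, so our totals could be inflated by an unknown amount. Seeing whether the Lhab-A2 references split after realignment would reveal the problem.

We should sequence as planned but replace the counting rule. We should realign references and clones together from ungapped sequences, adding cultured Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, then count clones within the genus whatever their tribe. The grouping should hold with both full-length references and our 800-base region, and unstable clones should be reported at family level. I am confident the check is worthwhile, though the correction may be small.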